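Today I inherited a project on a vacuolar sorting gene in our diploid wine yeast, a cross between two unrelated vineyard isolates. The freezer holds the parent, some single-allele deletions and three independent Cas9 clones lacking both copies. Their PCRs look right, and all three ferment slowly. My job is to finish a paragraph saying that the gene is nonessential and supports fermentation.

I can't write that yet. All three could have lost heterozygosity across a chromosome, perhaps because only such cells survive this deletion. Locus PCR wouldn't show it.

I'll sequence the parent, every null and the single-allele controls. At parental heterozygous sites, I'll plot alternate reads divided by total reads along every chromosome, looking for runs shifting from 0.5 to 0 or 1. Tracts found only in nulls would suggest selection. If every null has a large tract, I can claim viability only in that altered background, and the cause of slow fermentation stays open.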